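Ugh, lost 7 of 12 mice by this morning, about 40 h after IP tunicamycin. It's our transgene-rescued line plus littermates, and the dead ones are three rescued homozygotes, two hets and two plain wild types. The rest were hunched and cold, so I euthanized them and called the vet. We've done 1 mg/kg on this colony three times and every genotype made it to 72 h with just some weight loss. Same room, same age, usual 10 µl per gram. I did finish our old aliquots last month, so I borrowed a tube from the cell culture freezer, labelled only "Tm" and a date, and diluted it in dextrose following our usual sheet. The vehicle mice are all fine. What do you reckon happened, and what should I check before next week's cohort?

My best bet is a tunicamycin overdose because the borrowed stock was stronger than your sheet assumes. Culture stocks are often 5 or 10 mg/ml, so a sheet written for 1 mg/ml would deliver five to ten times the dose. Deaths across genotypes argue against the transgene, and healthy vehicle mice largely clear the dextrose.

1. Keep the tube and leftover dosing solution. Ask the owner for the compound, concentration, solvent and lot, confirming that "Tm" means tunicamycin.
2. Recalculate the delivered dose from your actual volumes. At 10 µl/g, the injection should be 0.1 mg/ml. Check whether the final solvent concentration matched the vehicle too.
3. If the records are unclear, compare it with fresh tunicamycin by HPLC or a CHOP induction dilution series in cells.
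4. If the concentration was right, suspect lot potency, since tunicamycin is a variable mixture of homologues. Ask the vet about liver and kidney histology and excluding infection, and refrigerate rather than freeze the carcasses.

For next week, buy fresh powder and make fully labelled, single-use aliquots. Pilot two or three wild types at 1 mg/kg through 72 h, delaying the cohort if necessary, and titrate down if they sicken. Agree weight and temperature endpoints with the vet, add evening checks from 24 h, and report the deaths as your protocol requires.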